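A soil scientist would naturally assume that rinsing salty minerals removes only salt. Yet after soil is separated in a dense sodium solution, rinsing also removes organic carbon, probably by dissolving and dispersing it. The minerals are better dried unwashed.

Likewise, a marine ecologist expects 1 µm bacteria to pass a 20 µm cartridge filter. A third or more can be lost, probably among its fibres. Each preparation removes some of what it was meant to deliver.

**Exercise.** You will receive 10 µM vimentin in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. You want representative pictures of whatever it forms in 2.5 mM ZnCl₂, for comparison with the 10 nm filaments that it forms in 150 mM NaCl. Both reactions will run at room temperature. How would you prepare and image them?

**Solution.** The products may differ in form, so any transfer or cleanup may retain them unequally. In routine negative-stain electron microscopy, attachment to the grid selects material as the cartridge does, and washing resembles the soil rinse. A poorly retained product would suggest failed assembly.

Zinc makes vimentin bundles large enough for light microscopy, but even fixed grids show only sparse, irregular material, probably through such losses. Therefore mix 5 µL of protein and 5 µL of 5 mM ZnCl₂ directly on a slide. Cover, wait 15 minutes without drying, and image unwashed by differential interference contrast. Verify the fibres by fluorescence, with FITC-labelled and unlabelled vimentin at 1:4. Use electron microscopy for the NaCl sample, whose filaments lie below optical resolution.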